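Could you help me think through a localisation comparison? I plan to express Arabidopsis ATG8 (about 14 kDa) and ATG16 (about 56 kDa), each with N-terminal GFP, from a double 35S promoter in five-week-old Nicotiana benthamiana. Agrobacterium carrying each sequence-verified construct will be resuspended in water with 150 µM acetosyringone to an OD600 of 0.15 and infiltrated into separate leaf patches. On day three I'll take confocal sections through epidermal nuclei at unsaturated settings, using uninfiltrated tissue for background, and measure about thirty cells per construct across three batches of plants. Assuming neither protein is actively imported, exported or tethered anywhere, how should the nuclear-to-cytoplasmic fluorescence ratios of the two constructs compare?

Let's follow the GFP from the ribosome to the final ratio. It adds about 27 kDa, so we make fusions of roughly 41 and 83 kDa in the cytosol. Nuclear pores pass proteins increasingly slowly above about 40–60 kDa, so GFP-ATG8 should equilibrate well before day three. The cutoff is soft, and we might wonder whether GFP-ATG16 catches up over that time. Some could leak in, but ATG16 self-associates through its coiled coil, making a dimer of about 166 kDa. These mature epidermal cells also don't divide, so nuclear envelope breakdown offers no way in.

Next we ask whether GFP stays attached, because free GFP enters nuclei readily. ATG4 trims the C terminus of ATG8, leaving our N-terminal tag in place. Autophagy does liberate GFP from ATG8, but inside the vacuole, where it is dim and cannot reach the nucleus. Cytosolic clipping of GFP-ATG16 would matter more, but to erase the contrast, most of its cytosolic fluorescence would have to come from small fragments. We have no particular reason to expect that. Minor clipping would just add a faint nuclear signal, and an anti-GFP blot would show its extent.

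Finally, we turn light into a number. The cytoplasm is a thin layer pressed against the vacuole, so our measurement can include dark volume and inflate the ratio. That affects both constructs similarly and should not reverse their order. We can limit it by measuring the thicker cytoplasm beside the nucleus and avoiding puncta.

Under your assumption, we should therefore see a clearly higher nuclear-to-cytoplasmic ratio for GFP-ATG8. It should be around one or somewhat above, with a filled nucleoplasm, while GFP-ATG16 should be well below one, with a dark nucleus outlined by fluorescent cytoplasm. Size-dependent passive diffusion is enough to explain that difference.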